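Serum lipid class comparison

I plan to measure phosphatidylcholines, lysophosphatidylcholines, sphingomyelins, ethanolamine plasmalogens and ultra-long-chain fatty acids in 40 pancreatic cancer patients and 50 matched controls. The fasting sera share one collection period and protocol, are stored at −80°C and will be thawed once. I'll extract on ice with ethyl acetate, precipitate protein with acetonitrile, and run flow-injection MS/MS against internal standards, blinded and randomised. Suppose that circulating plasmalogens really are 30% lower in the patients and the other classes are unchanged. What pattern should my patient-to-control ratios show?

Flow-injection MS/MS distinguishes lipids by their precursor and fragment masses, and dividing each signal by its internal standard corrects for recovery and ion suppression. Losses common to both groups then cancel in the patient-to-control ratio.

General lipid breakdown could mimic a disease effect only if it affected the patient sera more. With one collection period and protocol, storage at −80°C, a single thaw and randomised cold extraction, there is little opportunity for that. It would also look different, since hydrolysis tends to lower phosphatidylcholines and raise lysophosphatidylcholines, while overall phospholipid loss would pull several classes down together.

You should therefore see a ratio near 0.70 for ethanolamine plasmalogens and near 1.0 for phosphatidylcholines, lysophosphatidylcholines, sphingomyelins and ultra-long-chain fatty acids. If between-person variation is roughly 30%, each ratio will have a standard error of roughly 6% of its value. Individual patients and controls will overlap, but the selective fall in plasmalogens should stand out clearly.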